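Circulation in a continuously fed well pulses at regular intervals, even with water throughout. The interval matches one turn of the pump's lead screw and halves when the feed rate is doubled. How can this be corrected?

The pulsing comes from the syringe pump, where a slightly eccentric or misaligned screw varies the plunger speed once per turn. The best first fix is a narrower syringe at the same volumetric feed rate. Halving the bore diameter makes the screw turn four times faster and cuts the volume of each pulse to a quarter, so the ripple is much easier to damp. Choose the smallest gastight glass syringe that holds enough for a run, and enter its diameter in the pump.

If pulsing remains, work through these in order:

- Add a damper. Fit a tee near the pump with an upright, sealed syringe holding about 0.5 mL of air, followed by narrow tubing, such as 30 to 50 cm of 100 µm bore PEEK. You need both, because the air only absorbs pulses when there is resistance downstream. Adjust the air volume or tubing length until the flow's response time is at least one pulse period, which should cut the ripple about sixfold or more.
- Service the drive. Clean and lubricate the screw as the manual directs, check the nut and coupling for play, and clamp the syringe squarely. A visibly wobbling screw needs repair.
- Bypass the screw. A pressure controller feeding through a capillary gives very smooth flow. A raised, wide reservoir or Mariotte bottle is a cheap alternative, and you can calibrate either by weighing the output.

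Check each change with water, recording tracer speed at one position for at least five screw turns and comparing the fluctuation with the mean. Use the new rotation period if you have changed syringes.

A damper also slows starting and stopping, so run to waste for about five response times before switching the feed into the well. If your experiment needs rapid changes in feed rate, go straight to pressure control.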